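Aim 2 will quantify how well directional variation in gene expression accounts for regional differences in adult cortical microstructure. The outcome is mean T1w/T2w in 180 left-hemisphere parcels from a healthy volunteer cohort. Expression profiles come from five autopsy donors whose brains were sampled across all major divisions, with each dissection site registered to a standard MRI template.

These profiles sample gradients that appear to span the brain, with cortex covering a comparatively uniform segment. Excluding noncortical tissue could therefore weaken even cortical predictions. We will retain all structures, correct donor effects jointly, and fit partial least squares between expression and standardized (|x|, y, z), choosing components by cross-validation. Cortical selection will occur only at surface projection, after which T1w/T2w will be regressed on the parcel-averaged scores. Because the expected benefit has limited evidence, we will bootstrap the R² difference against a model trained on cortex alone.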